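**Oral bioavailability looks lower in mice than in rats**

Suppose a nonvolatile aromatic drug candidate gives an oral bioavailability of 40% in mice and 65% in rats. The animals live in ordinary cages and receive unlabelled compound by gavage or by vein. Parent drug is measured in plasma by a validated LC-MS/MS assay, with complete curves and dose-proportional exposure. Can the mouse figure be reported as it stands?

Yes. A falsely low mouse figure can arise when absorption is calculated by adding up recovered radiocarbon, because mice can breathe out label that rats largely do not. Your calculation uses plasma concentrations of parent drug and involves no such sum. Whatever becomes of the drug's carbon after breakdown, those concentrations remain valid. Use the usual ratio of areas under the curve, F = (oral AUC ÷ oral dose) ÷ (intravenous AUC ÷ intravenous dose), and report 40% for mice alongside 65% for rats.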